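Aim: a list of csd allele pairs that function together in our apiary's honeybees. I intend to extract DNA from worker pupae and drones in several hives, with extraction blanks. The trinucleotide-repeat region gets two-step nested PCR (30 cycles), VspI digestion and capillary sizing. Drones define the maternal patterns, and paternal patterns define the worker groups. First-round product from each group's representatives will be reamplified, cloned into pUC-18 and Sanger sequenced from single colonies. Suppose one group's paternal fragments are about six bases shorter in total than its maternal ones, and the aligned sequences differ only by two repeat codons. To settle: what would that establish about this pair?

The first concern is polymerase slippage, since losing two repeat codons is just what PCR can do to a maternal allele. Roughly 100 ng of bee DNA supplies 400,000 genome copies, so an early slip in one molecule contributes almost nothing. Stutter accumulates over later cycles, but as rough estimates, products three bases short might reach 5–20% of the parent peak and products six bases short a few percent. A true paternal allele should approach 100%. Nested PCR will probably plateau, but that should not create a dominant minus-six peak while skipping minus-three. The drones show how much stutter the maternal allele produces alone.

A single colony is more vulnerable because it preserves one molecule, errors included. Here, however, the sequence difference matches the shift measured in bulk product across a worker group. A slipped maternal clone could coincidentally match that size, but this is much less likely than recovering the abundant paternal allele. A second clone would cheaply confirm the sequence.

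The remaining question is what the phenotype proves. Bees with functionally identical csd alleles develop as diploid males and are normally removed as young larvae, well before pupation. Worker pupae have therefore passed the functional test, although that test involves the whole alleles and only part of each was sequenced.

The result would establish that these are two distinct alleles that can together support female development, so the pair belongs on the list. It would not show that the two codons alone are sufficient, or that every embryo with this pair becomes female.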